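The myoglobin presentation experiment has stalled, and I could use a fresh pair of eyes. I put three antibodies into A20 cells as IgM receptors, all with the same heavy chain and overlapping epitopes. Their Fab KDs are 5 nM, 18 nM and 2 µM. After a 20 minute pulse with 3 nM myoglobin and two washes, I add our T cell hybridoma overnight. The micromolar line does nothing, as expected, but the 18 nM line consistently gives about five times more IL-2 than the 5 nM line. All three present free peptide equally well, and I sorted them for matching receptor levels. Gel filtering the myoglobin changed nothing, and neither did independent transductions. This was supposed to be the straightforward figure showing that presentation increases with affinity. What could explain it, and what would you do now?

I suspect the 18 nM antibody is the better binder as a receptor. Your Fab KDs predict that 3 nM would occupy about 38% of the 5 nM receptors and 14% of the 18 nM ones at equilibrium. But soluble affinities this close can misrank the membrane forms, even with monomeric antigen and matched receptor levels. Why and how often is unclear, so check on your cells.

Your pulse could also be measuring on-rate. At 10,000 per molar per second, the 5 nM receptor would fill less than 4% in 20 minutes.

The next possibility is processing. A tightly bound antibody can shield the T cell determinant or release antigen poorly in endosomes, and your free peptide control bypasses that step.

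I would work through it in this order:

1. Measure labeled myoglobin capture after your exact pulse and washes. More on the 18 nM line points to binding, whereas equal or greater capture by the 5 nM line points downstream.

2. Titrate labeled myoglobin to saturation at matched surface IgM, keeping cells cold to limit internalization. Then load it, add excess unlabeled myoglobin and measure its half-life. Rank by occupancy near 3 nM, supported by half-life.

3. Look up the on-rates and off-rates behind those KDs, or measure them at 37°C. An on-rate several times higher for the 18 nM Fab would suggest faster capture.

4. Compare 20 minute, 2 hour and continuous overnight exposures across 0.3 to 300 nM, with untransduced A20 to control for fluid phase uptake. A kinetic disadvantage should shrink with longer exposure or higher dose. Compare the doses giving half-maximal IL-2, and include a peptide curve, since fivefold more IL-2 needn't mean fivefold more presentation.

5. If the gap persists at matched antigen loading, compare internalization and dissociation at pH 5. A T cell hybridoma against a distant determinant would help reveal, and avoid, local shielding.

For the figure, plot presentation against binding measured on cells and report the Fab KDs alongside. Your expected trend may already be there. If on-rate is responsible, continuous exposure may restore the Fab order, although the two lines could simply tie. The cleanest fallback is a set of point mutants of one antibody with similar on-rates and widely spaced off-rates, confirmed on cells. Keep the pulse data, because if presentation tracks capture when antigen is scarce, that deserves its own panel.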